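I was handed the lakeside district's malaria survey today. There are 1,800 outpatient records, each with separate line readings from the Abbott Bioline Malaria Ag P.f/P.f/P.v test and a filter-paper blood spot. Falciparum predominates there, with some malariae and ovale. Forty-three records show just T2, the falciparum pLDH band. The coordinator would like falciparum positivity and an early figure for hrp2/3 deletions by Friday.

My first thought is to call those 43 HRP2-negative falciparum, but do I know their species? This band can pick up most malariae and ovale infections while the other two stay blank. I could end up announcing deletions in parasites that aren't falciparum at all.

I'll count them as malaria of unresolved species, outside even Friday's preliminary falciparum tally. The deletion figure must wait for four-species PCR and genotyping of the confirmed falciparum. Since findings elsewhere are mixed, I'll also cross-tabulate bands against PCR species to learn what happens in this district.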